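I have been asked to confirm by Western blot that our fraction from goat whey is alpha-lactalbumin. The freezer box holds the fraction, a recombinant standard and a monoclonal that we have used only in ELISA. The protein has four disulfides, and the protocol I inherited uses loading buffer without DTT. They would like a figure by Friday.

That protocol needs testing on the whey protein itself. Antibody 1C4 can miss unreduced Ara h 2 from roasted peanuts while detecting the unreduced recombinant, so a bright standard could mislead me too. Neither disulfides nor ELISA success settles the buffer choice.

I don't know whether my antibody behaves similarly. I'll heat both proteins in SDS buffer, with and without 75 mM DTT, for 10 minutes at 95 °C, then run 2 µg per lane with the treatments spaced apart. A Coomassie duplicate will verify loading. I'll keep whichever treatment lets the antibody see the goat fraction.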